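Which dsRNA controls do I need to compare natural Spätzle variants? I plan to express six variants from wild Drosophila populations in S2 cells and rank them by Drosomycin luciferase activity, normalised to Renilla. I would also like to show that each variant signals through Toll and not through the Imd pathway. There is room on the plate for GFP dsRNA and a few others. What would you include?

Make Imd dsRNA the control that should spare the reporter, and pair it with MyD88 dsRNA, which should block it. Relish looks like an equally good way to switch off the Imd pathway, but in at least one S2 stock, silencing it lowers Spätzle-induced Drosomycin reporter activity while silencing Imd does not. In such cells, a Relish control could make an ordinary Toll ligand appear to use both pathways.

Labs get different results with Relish, so test your stock with your reference variant. Run GFP, Relish, MyD88 and Imd dsRNAs in triplicate, with and without Spätzle. Compared with GFP, MyD88 dsRNA should prevent induction and Imd dsRNA should leave it intact. In parallel wells lacking Spätzle, confirm that the Relish and Imd dsRNAs both suppress an Attacin A reporter after 4 h with heat-killed E. coli.

Once those controls work, compare normalised Drosomycin signals in the Spätzle wells. Relish can serve as an extra negative control only if it matches GFP. For the six-variant comparison, give every variant GFP, Imd and MyD88 wells.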